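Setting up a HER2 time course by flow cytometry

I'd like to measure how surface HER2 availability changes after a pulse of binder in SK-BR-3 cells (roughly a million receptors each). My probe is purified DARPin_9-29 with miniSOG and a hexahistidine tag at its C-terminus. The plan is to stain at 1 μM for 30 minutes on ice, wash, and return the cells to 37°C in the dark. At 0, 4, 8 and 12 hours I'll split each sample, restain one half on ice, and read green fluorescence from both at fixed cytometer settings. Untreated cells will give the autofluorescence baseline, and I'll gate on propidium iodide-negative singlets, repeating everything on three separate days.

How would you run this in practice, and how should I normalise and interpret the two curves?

At 1 μM, your nanomolar-affinity DARPin should saturate accessible HER2, while the cold prevents uptake. The fusion could add nonspecific sticking, but miniSOG is a small, soluble, separately folded domain, and that binding would have to rival a million receptors to mislead you. This is unlikely, and competition with excess unlabelled DARPin would confirm it. Although miniSOG is dim and excited better near 450 than 488 nm, that receptor density should give a usable signal.

After warming, the probe can stay on the surface, dissociate, or enter endosomes, where it may be recycled, quenched or degraded. Falling fluorescence in the unrestained half therefore cannot by itself be read as internalisation or receptor loss. The restained half contains the same leftover signal plus fresh probe on vacant surface HER2, so subtracting the paired halves cancels the leftover, wherever it sits.

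In practice, I'd use a separate well for each time, detach gently without trypsin, and chill immediately. Restain one half at 1 μM for 30 minutes, mock-stain the other, wash identically, and read promptly, keeping everything cold and dark. Include unpulsed cells, both unstained and freshly stained, at each time. An extra point at 15 to 30 minutes would help, since much of the initial change may be over by four hours.

Subtract time-matched autofluorescence from each median and divide both curves by the same background-corrected, time-zero restained value. They should nearly coincide at zero. The unrestained curve shows remaining fluorescent pulse probe and should fall, while the restained curve shows surface HER2 plus any internal probe still fluorescing. Their gap is your measure of free surface HER2, best expressed relative to the freshly stained, unpulsed cells. I expect it to widen with time, reflecting recycling, new synthesis and probe dissociation together.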